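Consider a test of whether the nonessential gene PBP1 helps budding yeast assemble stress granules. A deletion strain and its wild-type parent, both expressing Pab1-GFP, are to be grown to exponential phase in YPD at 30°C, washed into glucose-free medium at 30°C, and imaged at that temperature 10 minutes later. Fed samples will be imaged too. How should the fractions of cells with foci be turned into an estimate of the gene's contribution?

Compare the deletion's starvation response directly with that of wild type handled beside it. The justification follows from what goes into each count.

Some cells may have foci while fed, and withdrawing glucose adds more. For either strain, the response is therefore

I = fraction with foci when starved − fraction with foci when fed.

Let W be the normal wild-type response and g the proportion of it that survives loss of the gene. Let h be the proportion that survives any pretreatment. In a simple model, wild type gives W × h and the mutant gives W × h × g.

The factor h matters when a temperature-sensitive strain is grown in YPD at 25°C and held at 37°C for an hour. That heating itself inhibits the Pab1-GFP granules seen after 10 minutes of starvation. Both responses shrink, and a low mutant count no longer implies a low g. If shifted wild type stayed low, one would need a briefer shift or depletion without heat.

Here the protein is absent because its gene is deleted, and the cells remain at 30°C from growth through imaging. There is no pretreatment, so h = 1 and

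g = I(deletion) / I(wild type).

To obtain it, grow several independent cultures of each strain to similar densities. Split each one, washing half into glucose-free medium and half into medium with glucose. Image at 10 minutes with fixed settings, and score coded images using one definition of a focus. Confirm that wild type responds, calculate g for each pair of cultures, and report the mean with its uncertainty.

Run the experiment as planned, and take a ratio reliably below one as evidence that the deletion impairs Pab1-GFP granule formation.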